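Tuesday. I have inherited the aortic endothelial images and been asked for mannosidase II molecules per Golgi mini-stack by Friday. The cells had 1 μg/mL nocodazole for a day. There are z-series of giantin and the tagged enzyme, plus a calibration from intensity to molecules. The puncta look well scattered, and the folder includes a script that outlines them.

My first impulse is to average over the outlines, but what does one outline contain? Nocodazole can leave about half of endothelial puncta as two attached stacks. With a paired fraction f, my answer would be inflated by 1 + f, so perhaps by 50%. I can't trust watershed to separate them either.

I therefore need to count stacks by length. I'll outline on giantin, independently of the enzyme, and measure long axes after deconvolution, looking over bent shapes by eye. Each punctum gets its length divided by 0.6 μm, rounded, with a minimum of one. That makes 0.9 μm the dividing line. For each cell, I'll add up the background-corrected molecules and divide by the summed stack counts.

Other groups' findings vary, so I must measure our own f. Are the long puncta twice as bright? Are there short, doubly bright ones that could be pairs seen end-on? I'll also shift the unit length and threshold to see how far the answer moves, and request electron micrographs to confirm both the length and the pairing.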